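Surface testing is meant to show how much virus a coating inactivates, usually by comparison with the uncoated material. During long wet contact, however, bare stainless steel can itself sharply reduce recovery of some viruses. A working coating then seems worthless until inert plastic is included.

Migration assays compare immune cells in an attractant gradient with cells given equal attractant inside and outside their collagen droplet. Those control cells can still drift outward, possibly because collagen holds some attractant, and subtracting the drift understates the response. Both controls quietly do some of what the test condition does.

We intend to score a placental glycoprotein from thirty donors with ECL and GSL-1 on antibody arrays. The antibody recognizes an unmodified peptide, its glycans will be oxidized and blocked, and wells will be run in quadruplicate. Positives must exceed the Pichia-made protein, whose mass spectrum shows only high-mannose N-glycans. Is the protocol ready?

The Pichia protein occupies the position of the steel and the uniform droplet, since all scoring rests on its doing nothing. Any lectin it binds raises the bar, and galactosylated donors could be recorded as negative.

The mass spectrum cannot settle this. ECL and GSL-1 can bind high-mannose yeast protein even more strongly than a galactosylated tissue form, perhaps through cross-reactivity with mannose. Results differ among laboratories, so add these steps before starting.

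1. Titrate the yeast and placental proteins beside buffer-only spots, since their ranking can change with input. Drop the yeast control for any lectin it binds.
2. Make negatives from placental protein, using β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1.
3. Include mock digests, verify removal independently and confirm equal capture.
4. For each lectin, require positives to exceed the digested mean by three standard deviations and to lose signal on digestion.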